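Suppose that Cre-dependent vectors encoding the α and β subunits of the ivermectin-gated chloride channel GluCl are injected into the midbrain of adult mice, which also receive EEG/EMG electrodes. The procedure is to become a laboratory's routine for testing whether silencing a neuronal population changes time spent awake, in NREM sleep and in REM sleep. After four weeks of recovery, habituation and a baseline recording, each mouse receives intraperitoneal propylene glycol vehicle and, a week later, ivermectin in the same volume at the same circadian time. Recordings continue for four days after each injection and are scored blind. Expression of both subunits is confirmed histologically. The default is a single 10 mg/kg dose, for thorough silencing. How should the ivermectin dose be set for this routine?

Your dose has to silence the targeted neurons while leaving sleep otherwise alone, so it depends on what else in the procedure could alter sleep. Surgery, tethering and subunit expression are present during both injections, and recovery, habituation and baseline recording address their settling effects. Propylene glycol can irritate and sedate, but you match its volume and circadian timing. Giving vehicle first introduces an order difference, although that is a reasonable price for avoiding carryover from a drug that lingers for days.

That leaves ivermectin itself. Besides opening GluCl, it acts on native GABA-A, glycine, α7 nicotinic and P2X4 receptors, several of which influence arousal or muscle tone. P-glycoprotein limits its entry into the brain, but you cannot rely on exclusion when your method requires the drug to reach the midbrain. GluCl's greater sensitivity offers a selective window, yet nothing you describe shows that 10 mg/kg falls inside it. That is about fifty times a usual antiparasitic dose, and sleep can shift in a mouse that looks entirely normal. Because ivermectin is lipophilic and clears slowly, it could change the amount or daily timing of sleep through much of your four-day recording.

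Your existing checks would miss this. Vehicle contains no ivermectin, histology confirms only expression, and blind scoring would faithfully record a drug effect that you would then attribute to silencing. As a routine, this could put the same artifact into every population you test. Simply halving the dose would reduce that risk without establishing either selectivity or adequate silencing.

I would therefore replace the 10 mg/kg default with a dose chosen in a small pilot, perhaps comparing 1, 2.5, 5 and 10 mg/kg. First, record matched mice lacking functional GluCl on your full vehicle-then-ivermectin schedule, examining wake, NREM and REM by light and dark phase on all four days. Second, confirm in GluCl-expressing mice that the candidate systemic dose suppresses firing in the targeted neurons. Adopt the lowest dose that silences them, provided it leaves sleep in the GluCl-negative mice essentially unchanged.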